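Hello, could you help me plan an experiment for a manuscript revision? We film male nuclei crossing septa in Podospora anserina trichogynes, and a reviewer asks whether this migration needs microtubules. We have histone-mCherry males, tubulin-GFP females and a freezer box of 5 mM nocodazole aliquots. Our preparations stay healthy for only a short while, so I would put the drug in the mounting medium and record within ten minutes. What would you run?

Plan on about 350 µM, since Podospora bundles endure 175 µM, and a standard 50 µM yeast treatment could leave nuclei their tracks.

1. Replace your aliquots, which would contribute 7% DMSO, with 33 mM stock. Use 10.5 µL per final mL, with solvent-matched controls.
2. Examine your females' trichogynes across roughly twofold steps from 30 to 350 µM. Data are scarce and laboratories' findings vary, so this confirmation is essential.
3. Film crosses in both colors at the lowest dose that abolishes bundles before recording starts.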